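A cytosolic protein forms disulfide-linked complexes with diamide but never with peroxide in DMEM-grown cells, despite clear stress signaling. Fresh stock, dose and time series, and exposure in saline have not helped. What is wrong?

Possibly just the medium. Diamide drives thiol oxidation broadly, whereas peroxide can trigger signaling without leaving your protein oxidized. I would check three explanations:

- Complexes form but are rapidly reduced. High-glucose DMEM may fuel this through NADPH, even with exposure in saline. The effect is protein-dependent, so first compare cells grown and treated in 1 versus 4.5 g/L glucose, with untreated controls. Failing that, pretreat with 1 µM auranofin for 30 minutes, add 200 µM peroxide for two minutes, and quench with 50 mM N-ethylmaleimide. Include an auranofin-only control.
- Peroxiredoxins outcompete your protein for peroxide. Increased PRDX2 dimer on a non-reducing blot, with your protein unchanged, supports this.
- Peroxide causes an intramolecular disulfide or glutathionylation that runs as monomer. Block free thiols, reduce, and label with PEG-maleimide to reveal it.

Test the first two together. If your protein stays unchanged in all three, use diamide to study the complexes, without claiming they are a peroxide response.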